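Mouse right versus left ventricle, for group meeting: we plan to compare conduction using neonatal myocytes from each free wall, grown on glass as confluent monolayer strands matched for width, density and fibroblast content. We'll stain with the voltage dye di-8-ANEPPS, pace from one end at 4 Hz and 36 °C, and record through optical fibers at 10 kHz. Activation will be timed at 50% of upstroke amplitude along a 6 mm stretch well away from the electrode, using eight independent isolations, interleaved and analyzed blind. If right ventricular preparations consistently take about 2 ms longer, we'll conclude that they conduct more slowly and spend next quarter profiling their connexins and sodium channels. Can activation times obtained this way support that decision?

Let's start with how big the effect is. If these strands conduct at something like 30 to 50 cm/s, the wave crosses 6 mm in 12 to 20 ms, so another 2 ms means roughly 10 to 15% slower conduction. That's twenty samples at 10 kHz, which is comfortably resolvable.

But could the delay come from somewhere other than propagation? Right ventricular cells might take longer to fire after the stimulus. You're timing passage along a distant stretch, though, so that latency drops out between the first and last sites. The wave could take a longer route or meet a different load, but confluent strands matched for width, density and fibroblasts leave little room for a consistent detour. And if one side recovers less fully between beats, that would be real slowing at 4 Hz, which is the rate your conclusion applies to.

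Then voltage becomes light. The dye responds far faster than the upstroke, and timing at half amplitude removes differences in brightness. It can perturb cells, particularly under illumination, but both groups get the same treatment, and interleaving keeps staining or temperature drift from lining up with one ventricle.

Each fiber also averages over a patch of cells, which smears the upstroke. Would that, or an intrinsically slower upstroke, move the halfway point? It could, but by about the same amount at both ends of the stretch, so it cancels too. Any fixed delay between recording channels is shared by both groups. At the analysis stage, blinding guards against selective trace picking, and consistency across eight isolations rules out one unlucky culture.

That leaves the step from slower conduction to your profiling. Timing won't tell you the cause, and cell size or resting potential could contribute. Still, coupling and sodium current are the main candidates, and you're proposing to investigate them, so you don't need to have established their role already.

So yes, a consistent extra 2 ms would support slower conduction in the right ventricular cultures under these conditions, and would justify the quarter on connexins and sodium channels. I'd go ahead as planned.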